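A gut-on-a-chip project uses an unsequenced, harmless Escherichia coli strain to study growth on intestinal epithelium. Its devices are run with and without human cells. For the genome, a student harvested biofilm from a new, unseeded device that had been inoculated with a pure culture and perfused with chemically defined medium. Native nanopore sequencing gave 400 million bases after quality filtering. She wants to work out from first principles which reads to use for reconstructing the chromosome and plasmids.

Begin by listing the sources of DNA in the harvested device, because they determine what the assembler receives.

Let B be the number of bacterial bases sequenced and H the number of mammalian bases. Suppose a fraction f of the mammalian bases fails to align to the host reference, because of repeats or poor read quality. Host subtraction then leaves

U = B + fH.

For a bacterial genome of size G, the apparent depth is U/G, which exceeds the true depth by fH/G. When H is vastly larger than B, even a small f lets host sequence dominate the remainder. Tandem repeats in that remainder can collapse into circles resembling plasmids, and the assembly can become tangled. Such a library needs positive evidence of bacterial origin. Dam adenine methylation supplies it, since E. coli has that mark and mammals lack it.

This device was new and unseeded, and its medium was defined. Therefore H is effectively zero, and U = B whatever the value of f. A methylation filter retaining a fraction r of bacterial reads would merely reduce depth to rB/G. Ordinary isolate assembly follows.

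1. Take all the quality-filtered reads, with adapters trimmed, as the input.
2. Calculate depth. Dividing 400 million bases by a genome of about 5 million gives 80-fold, which is ample and needs no subsampling.
3. Run a long-read assembler and polish its consensus.
4. Examine the graph and confirm that the largest contig has the identity and approximate size of an E. coli chromosome.
5. Realign the reads to verify coverage and the joins of circular contigs, then annotate plasmid replication genes.
6. Search leftover reads for small plasmids, which assemblers sometimes omit, and settle doubtful cases by PCR.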